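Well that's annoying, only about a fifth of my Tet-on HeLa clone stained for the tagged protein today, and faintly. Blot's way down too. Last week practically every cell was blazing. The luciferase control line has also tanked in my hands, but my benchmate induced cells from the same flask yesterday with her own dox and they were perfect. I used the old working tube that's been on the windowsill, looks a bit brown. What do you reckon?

Your dox has almost certainly gone off. It degrades in solution with light and warmth, and browning is a classic sign. Two lines failing in your hands, while cells from the same flask respond to your benchmate's dox, points squarely at that tube. A weak dose also explains the patchiness, because Tet-on cells near threshold often switch on unevenly, even within a clone.

Discard the tube and borrow some of hers to get going today.

- Make a fresh stock from doxycycline hyclate powder at 1 to 10 mg/ml in water and filter sterilise it. It should be clear and yellow.
- Freeze small aliquots at -20°C in foil or amber tubes. Keep a thawed one dark in the fridge for no more than about a week.
- Replace any medium made up from the old tube, and induce freshly plated cells at your usual dose. There is no need to raise it.
- For longer inductions, replenish the dox every 48 hours or so, since it also decays in the incubator.

For a quick check, give the luciferase line your new stock, her stock or no dox, and read it the next morning. Induce the HeLa clone alongside, so that you have usable samples straight away. I'd expect both to be back to normal.

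If hers works and your new one doesn't, check the dilution and then replace the powder or parent stock. Only if luciferase recovers and your clone stays patchy would I suspect silencing and thaw an earlier vial.

It's also worth flagging any other recent experiments that used the windowsill tube. It will have lost strength gradually, so dose responses and other quantitative comparisons could be off even where the staining looked fine.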